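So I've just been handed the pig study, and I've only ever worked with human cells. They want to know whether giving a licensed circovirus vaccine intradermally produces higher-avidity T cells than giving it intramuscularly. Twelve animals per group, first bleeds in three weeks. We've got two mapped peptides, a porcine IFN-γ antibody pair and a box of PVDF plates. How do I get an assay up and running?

Run a peptide titration IFN-γ ELISpot and compare each pig's EC50. Practice now on blood from vaccinated pigs, confirming that both peptides work, since responses depend on SLA type.

- Coat ethanol-wetted plates overnight with 5 to 10 µg/mL capture antibody, then block.
- Isolate PBMCs from heparinized blood as usual, lysing residual red cells.
- Plate 250,000 per well in triplicate with tenfold peptide dilutions from 10 µM to 10 pM, plus DMSO and ConA controls. Allow 15 million cells per pig.
- Incubate for 20 hours, then develop with biotinylated detection antibody at about 0.5 µg/mL.

Compare log EC50s, fitting only curves that plateau above roughly 50 spots. EC50 can miss a high-avidity minority, so also plan to compare the lowest dose giving twice background and five excess spots, though fresh PBMCs may give too few spots to reveal one. Larger responses alone lower that endpoint, so check curves scaled to their maxima. If responses are weak, double the cells or try overlapping capsid peptides. Include both groups in every run and freeze spare cells.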